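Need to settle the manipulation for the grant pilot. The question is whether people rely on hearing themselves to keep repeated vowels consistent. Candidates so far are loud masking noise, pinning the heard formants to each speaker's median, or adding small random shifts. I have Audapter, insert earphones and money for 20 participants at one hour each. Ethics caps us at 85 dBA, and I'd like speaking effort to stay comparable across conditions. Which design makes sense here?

I'd use median pinning against unaltered feedback, within participants, but treat it as a partial reduction until you've measured it. Natural deviations are so small that tracking and filtering errors can leave roughly half the variability in the earphones, depending on your setup. The voice stays at its normal level, so effort should change little. If people rely on hearing for consistency, produced variability should rise.

Masking raises vocal effort, and at 85 dBA it won't reliably eliminate bone conducted feedback. Random shifts test whether people respond to added errors, which is a slightly different question, although they'd make a good follow-up.

For the hour, I'd do the following:

- Spend 10 minutes on setup, tuning the LPC order and practicing three words such as "bed", "bad" and "bud", held for about 400 ms.
- Collect 30 baseline tokens per word to get each vowel's median F1 and F2.
- Run four blocks of 90 trials, two pinned and two unaltered, in ABBA order for half the participants and BAAB for the rest. At 4 s per trial, that takes 24 minutes.
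- Put 30 unaltered washout trials and a short break between blocks, since effects can carry over.
- Send both conditions through Audapter at about 75 to 80 dBA, with speech shaped noise around 60 dBA to help cover natural feedback. Show a loudness and duration guide, and limit the combined output to your cap.

Build the pinning as a two dimensional perturbation field pointing toward each vowel's median, checking that your Audapter version supports this. Cap the shift size and test on recorded tokens first. If full pinning sounds artificial, fix the tracking before weakening the pull, which may leave too little manipulation.

Record microphone and output audio for everyone and track both offline, since logged targets show only what was requested. At 5 to 30 and 40 to 60 percent of the vowel, divide mean heard distance from the baseline median by mean produced distance. Unaltered blocks should give about 1. Report these ratios, and decide beforehand to exclude anyone at 1 or more under pinning.

Make the primary outcome each vowel's F1 and F2 spread in mels at midpoint, with the reduction in spread from onset to midpoint as secondary. Twenty people gives 80 percent power for a paired effect of about 0.66 standard deviations, and speakers may still use the remaining deviation, so present a null result as inconclusive.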